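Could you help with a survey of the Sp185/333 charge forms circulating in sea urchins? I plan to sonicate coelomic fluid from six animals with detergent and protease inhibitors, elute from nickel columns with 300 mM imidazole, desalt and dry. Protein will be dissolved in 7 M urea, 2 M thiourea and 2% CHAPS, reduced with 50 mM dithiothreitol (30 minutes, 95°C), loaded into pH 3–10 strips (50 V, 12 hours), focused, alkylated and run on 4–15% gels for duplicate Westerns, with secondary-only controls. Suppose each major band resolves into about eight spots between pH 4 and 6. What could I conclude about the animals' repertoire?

The step that most affects your interpretation is the 30 minutes at 95°C in 7 M urea. Hot urea decomposes to cyanate, which carbamylates lysines and amino termini. Each addition removes a positive charge while adding only 43 Da, so one protein becomes a horizontal train of increasingly acidic spots at the same apparent size. Eight spots require only zero to seven modifications per molecule, and your heating should generate millimolar cyanate, enough for extensive modification. Dithiothreitol won't reliably protect against it. Duplicate blots would reproduce the trains, and secondary-only controls would stay clean, because the spots really are Sp185/333.

These proteins do vary in sequence and modification, so some spots could be native, but you couldn't tell which. A smaller limitation is that nickel selects histidine-rich forms and will underrepresent truncated ones. That narrows the survey, although it wouldn't create extra spots.

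From this result, you could conclude that the animals have nickel-binding Sp185/333 proteins of several apparent sizes, but not that each has eight charge forms or native isoelectric points between 4 and 6. The likeliest reading is that carbamylation has multiplied the spots and shifted them towards the acidic end. Instead, reduce for 30 to 60 minutes at room temperature in fresh, deionised urea, keep everything containing urea below about 30°C, and focus at 20°C. Run one sample both heated and unheated: I would expect the unheated half to give fewer or more basic spots, and that is the pattern to compare between animals.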